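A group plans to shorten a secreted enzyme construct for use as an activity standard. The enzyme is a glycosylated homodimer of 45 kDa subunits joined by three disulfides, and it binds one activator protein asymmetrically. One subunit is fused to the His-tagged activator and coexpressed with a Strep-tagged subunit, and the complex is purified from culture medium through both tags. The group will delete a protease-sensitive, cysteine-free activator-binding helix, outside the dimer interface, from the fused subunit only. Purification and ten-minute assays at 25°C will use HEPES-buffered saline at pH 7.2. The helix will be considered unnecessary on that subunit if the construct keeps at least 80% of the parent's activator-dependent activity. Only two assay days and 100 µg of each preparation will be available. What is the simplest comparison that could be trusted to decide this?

The simplest candidate is a side-by-side assay of parent and deletion at equal concentrations of complex, provided they really differ by that one helix.

Subunit exchange could regenerate dimers with two intact helices, but three intersubunit disulfides make that implausible in a short, nonreducing assay at pH 7.2. Purification through both tags selects against unwanted homodimers. The deletion removes no cysteine and avoids the interface, so disrupted assembly is unlikely. The activator might use the partner's helix, but that would be a legitimate reason for the deleted one to be unnecessary.

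What remains unestablished is whether your parent still has its helices. They are protease-sensitive and have been exposed to culture medium. A clipped complex could stay together through its disulfides and noncovalent contacts, retain both tags and purify normally. You might then see equal activity because the parent had already lost the function you meant to delete. Replication would not reveal this, but a reducing gel should, for a few micrograms.

I would therefore use the direct comparison, with that one check. On day one, run about 2 µg of each preparation on reducing SDS-PAGE after PNGase F treatment, so that glycan smearing does not hide cleavage. Look for full-length fused and Strep-tagged chains in equal molar amounts, with few fragments, and use a little more material to find the linear assay range.

On day two, measure initial rates in triplicate at two matched concentrations, subtracting the basal rate of activator-free enzyme. Call the helix unnecessary on that subunit if both preparations are essentially intact and the confidence interval for the deletion-to-parent ratio lies above 80%. Substantial clipping makes the result inconclusive, however similar the rates.

Since one activator binds asymmetrically, I lean towards the deletion passing, though it could contact both helices. I am considerably more confident that this comparison will be interpretable if the gel is clean.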